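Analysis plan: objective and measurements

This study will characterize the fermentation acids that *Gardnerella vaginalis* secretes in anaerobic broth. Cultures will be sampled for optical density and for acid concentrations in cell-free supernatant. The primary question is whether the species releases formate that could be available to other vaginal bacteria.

UPII 315-A, an established formate producer, will be the primary strain. The customary representative, type strain ATCC 14018, secretes none detectably and would give a false negative for the species.

Each additional strain will be cultured alongside UPII 315-A in the study medium (triplicates, anaerobic, 37°C, 48 h). We will record OD600 and subtract uninoculated blanks from supernatant formate. Comparisons will be accepted only when both strains grow well and the control is positive. Yields will be reported by strain, and only confirmed producers will enter subsequent formate experiments.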